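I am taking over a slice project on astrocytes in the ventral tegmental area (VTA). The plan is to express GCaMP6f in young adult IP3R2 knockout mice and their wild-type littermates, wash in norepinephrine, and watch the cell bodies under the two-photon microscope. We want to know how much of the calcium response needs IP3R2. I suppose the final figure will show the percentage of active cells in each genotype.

That percentage would hide most of the difference. Norepinephrine can activate about nine in ten knockout somata here, against nearly all wild-type somata. What changes is the response itself. Wild types mostly oscillate strongly, while knockouts hold a sustained rise about a third as high.

My first job is to see whether our wild types respond at all, since labs disagree on that. If ours stay flat, I will run hippocampal slices as a positive control and read nothing into quiet VTA knockouts.

With responsive controls, I will give both genotypes 10 μM norepinephrine for three minutes in 1 μM TTX. I need ΔF/F0 = (F − F0)/F0 with F0 taken before the drug, because a sliding baseline could erase the knockout plateau. Onset will be the moment the whole field passes its baseline mean by two standard deviations. A soma will qualify as a responder if it passes its own baseline mean by four standard deviations during the next minute.

I will build the figure around the responders' maximum amplitude, first-minute area and trace shape.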